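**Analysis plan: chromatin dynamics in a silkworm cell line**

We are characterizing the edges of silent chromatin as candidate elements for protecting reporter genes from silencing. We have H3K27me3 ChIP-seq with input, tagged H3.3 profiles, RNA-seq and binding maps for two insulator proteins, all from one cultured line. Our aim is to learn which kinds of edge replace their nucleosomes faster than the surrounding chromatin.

**Primary measurement.** We will add metabolic labeling of new histones and a nucleosome density map, and assign the direction of turnover from labeling. Ranking by H3.3 could select the wrong class. At dCTCF-bound boundaries in Drosophila cells, low-salt H3.3 peaks where turnover dips, although both rise at GAGA factor sites. This evidence is limited to one fly line and does not establish what silkworm cells do.

**Alignment.** Using input-normalized H3K27me3 in 200 bp bins, we will calculate T = (L − R)/√min(L, R), where L and R are the flanking means, floored above zero. Candidates must exceed a threshold from resampled bins, using 4 kb flanks. Each edge will be placed at the bin maximizing |T(4 kb) × T(600 bp)|, oriented consistently and checked against expression.

**Comparison.** Edges will be grouped by proteins bound within 1 kb, with non-boundary sites as comparators. We will compare labeling at each group's H3.3 peak with its flanks, accounting for occupancy.

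**Reporting.** If labeling fails, we will describe H3.3 enrichment without implying any rate.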